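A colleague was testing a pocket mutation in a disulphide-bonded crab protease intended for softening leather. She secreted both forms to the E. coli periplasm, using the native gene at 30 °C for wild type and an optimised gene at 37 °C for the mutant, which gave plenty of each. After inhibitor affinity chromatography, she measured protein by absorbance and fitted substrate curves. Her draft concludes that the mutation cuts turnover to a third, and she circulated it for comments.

The conclusion does not yet follow. Codon choice and expression temperature can alter a hard-to-fold protease's apparent kcat severalfold without any amino acid change, and inhibitor columns can retain poorly active molecules that absorbance then counts. She should rebuild the mutant in the wild-type gene, choose one temperature by wild-type specific activity, and compare independent preparations made identically, titrating active sites if possible. Evidence across enzymes is sparse, so the mutation may still prove responsible. Until then, her draft should report apparent values and say that mutation and expression are confounded.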